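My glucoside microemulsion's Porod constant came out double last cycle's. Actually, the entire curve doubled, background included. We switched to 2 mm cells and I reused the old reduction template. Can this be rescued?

Yes, almost certainly. The old template probably still has a 1 mm thickness in it, so twice as much sample was normalised to the old path length. That doubles everything, background included, whereas a real change in surface area would alter the curve's shape.

Check the thickness in the reduction log, set it to 2 mm (0.2 cm if the software expects centimetres) and reduce again from the raw files. Dividing by two is fine for a quick look, and the Porod constant halves with it. Peak positions and fitted lengths are unaffected by the scale error.

While you have the template open, check what else it carried over:

- The transmissions must be this cycle's measurements, since a 2 mm sample transmits roughly the square of the 1 mm value.
- The empty cell and any solvent background should be from the new cells.
- The direct beam or calibration standard, detector efficiency and mask should be current. If a 1 mm water standard was used, leave its thickness at 1 mm.

Then overlay the corrected curve on last cycle's. Agreement within about 5 to 10% is normal between cycles. The flat background may stay a little high because thicker samples scatter more than once, so fit it afresh before extracting the Porod constant.

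The one thing rescaling cannot remove is multiple coherent scattering, which can matter for a bulk-contrast microemulsion in 2 mm. Look for a lower, broader peak and extra intensity near twice the peak position. If the shapes match, you are done. If they differ, the peak position is still fairly reliable, but ask the instrument scientist about a multiple scattering correction, or rerun one sample in a 1 mm cell, before quoting widths or areas.

If the log already says 2 mm, look for a stale scale factor or attenuator setting. You can meanwhile get the specific surface from the Porod constant divided by the invariant, which needs no absolute scale.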